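Tests that share a weak point can agree and still be wrong. In flies, RNA interference and CRISPR in body tissues may both cause sickness when inherited loss of the gene is harmless. Each is judged by the animal's general health, where unrelated side effects possibly converge.

Likewise, optical readings of muscle oxygen can match at two source-to-detector distances while both understate the drop during exercise. The probable reason is that each includes overlying fat, which changes less. Neither pair of tests offers the independence it appears to.

Worked case.

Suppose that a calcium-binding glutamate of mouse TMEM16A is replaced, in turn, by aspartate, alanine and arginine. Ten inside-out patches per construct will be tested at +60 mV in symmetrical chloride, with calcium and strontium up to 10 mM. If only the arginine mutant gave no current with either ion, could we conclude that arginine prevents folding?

The inference rests on two similar probes, and similar probes tend to fail together. As both light paths include fat, both ions probably rely on the site's oxygen ligands. Absent current, like poor health in a fly, does not identify its own cause. A folded channel that binds these ions badly could thus be reported as misfolded.

A positive control should use the activator most tolerant of the mutations, and its rank on wildtype will not identify it. Cadmium is some 1,000 times less potent than calcium on normal TMEM16A, but millimolar amounts open mutants that calcium and strontium leave shut. It works on alanine and arginine substitutions, so cysteine is unnecessary. End each series with 10 mM CdCl₂, omitting chelators. A reversible current that untransfected patches lack would show that channels fold, reach the membrane and open, while no response would leave the question unsettled.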